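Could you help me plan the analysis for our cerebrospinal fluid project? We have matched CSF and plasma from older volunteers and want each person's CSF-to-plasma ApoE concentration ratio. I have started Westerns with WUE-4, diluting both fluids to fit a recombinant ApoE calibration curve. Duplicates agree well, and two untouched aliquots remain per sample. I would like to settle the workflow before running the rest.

Equal amounts of ApoE can give unequal WUE-4 bands, because sialylation reduces detection even after SDS-PAGE. CSF ApoE is generally more sialylated than plasma ApoE, so your ratios may be too low. Neither good duplicates nor recombinant calibration would expose that error.

I would build the workflow around removing sialic acid from both fluids.

1. Prepare two identical tubes per specimen in SDS-free, enzyme-compatible buffer with protease inhibitors.
2. Add broad-specificity neuraminidase to one and buffer to its partner. Start with 60 minutes at 37°C.
3. On a few specimens, establish that upper bands merge into the faster band and that additional enzyme or time yields no further signal. Include enzyme alone to exclude cross-reactivity.
4. Run each volunteer's four tubes on one gel, diluting further if signals leave the linear range.
5. Divide digested CSF signal by digested plasma signal, correcting for dilution and loaded volume.

The antibody effect rests on limited work in liver cultures. Your digested/mock ratios will show its size in each fluid. Verify key differences by mass spectrometry of unglycosylated ApoE peptides.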